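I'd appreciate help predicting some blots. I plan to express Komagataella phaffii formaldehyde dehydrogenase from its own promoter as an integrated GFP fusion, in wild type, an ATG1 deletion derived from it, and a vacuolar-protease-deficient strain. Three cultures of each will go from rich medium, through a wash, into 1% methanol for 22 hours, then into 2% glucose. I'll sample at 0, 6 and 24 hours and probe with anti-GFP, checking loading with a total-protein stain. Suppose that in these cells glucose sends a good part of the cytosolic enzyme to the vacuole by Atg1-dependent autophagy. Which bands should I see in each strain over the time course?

Let's draw two bands: the fusion at roughly 68 kDa, and free GFP at about 27 kDa, which accumulates because vacuolar proteases digest the enzyme much faster than the GFP barrel. Making that lower band requires both delivery and proteolysis.

Now imagine we reach the wrong answer with even loading and well-behaved mutants. We might have read a fading upper band as degradation. Glucose largely shuts off this promoter, provided methylamine isn't the nitrogen source, while the cells keep growing. Three doublings would cut the fusion per unit protein roughly eightfold without any destruction, and the stain would look perfect. Dilution is very likely, but it cannot create free GFP, so our diagnostic band survives.

We might also credit glucose with earlier autophagy, since moving from rich medium into methanol can itself induce some. Both mutants would block that too. However, our zero-hour sample shows this background, and delivery of a good part of the enzyme should stand out above it.

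Finally, could the tag change the enzyme's fate? All three strains share it, so they can't tell us. It could shift the rate, but to change the pattern it would have to nearly abolish uptake or drive wholesale disposal itself. Neither is likely for a soluble fusion carried inside an autophagosome.

So in wild type we expect a strong fusion band with little or no free GFP at zero, clear free GFP by 6 hours, and a weak fusion band with the highest free-GFP share at 24 hours, although dilution may weaken both bands by then. In the ATG1 deletion we expect essentially only the fusion, which stays cytosolic. In the protease-deficient strain we also expect the fusion, delivered but uncleaved, with at most faint cleavage products. The upper band can fade in all three strains, so we compare free GFP as a fraction of each lane's GFP signal.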